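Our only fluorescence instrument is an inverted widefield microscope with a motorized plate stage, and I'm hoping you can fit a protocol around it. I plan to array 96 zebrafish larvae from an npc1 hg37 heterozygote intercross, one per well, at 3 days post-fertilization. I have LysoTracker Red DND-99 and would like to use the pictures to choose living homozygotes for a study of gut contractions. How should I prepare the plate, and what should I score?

Build the run around a 2-hour washout between staining and scoring. It is tempting to scan as soon as the plate is loaded, but freshly stained mutants of this age are only slightly brighter than their siblings. After 2 hours without dye, the olfactory placodes remain strongly stained in mutants and not in siblings. Choosing on that signal takes you from about a quarter mutants to nearly all mutants.

1. Raise the clutch at 28.5°C, and rinse it twice in fresh egg water on day 3.
2. Dilute the LysoTracker 1:1000 in egg water and stain for 1 hour in the dark.
3. Rinse three times with fresh egg water.
4. Leave the larvae in dye-free egg water for 2 hours. The rinses do not replace this wait, so book the microscope for about three hours after the dye goes in.
5. Anesthetize in 0.16 mg/ml tricaine. Mount each larva in its well in 3% methylcellulose, with the front of the head visible from below.
6. Photograph every head at the same exposure. Score the olfactory placodes, the paired patches at the snout in front of the eyes.
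7. Note the wells where these are still strongly red. Label the rest as ungenotyped, because the fraction of mutants missed is unknown.

Since your optics differ from the usual stereomicroscope, also photograph the first clutch straight after rinsing, keeping each larva's identity through the washout, and genotype some bright and some dim ones. Expect the 2-hour pictures to separate the genotypes better. With that result, drop the early scan, and move the larvae with bright placodes at 2 hours into fresh egg water for your gut recordings.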